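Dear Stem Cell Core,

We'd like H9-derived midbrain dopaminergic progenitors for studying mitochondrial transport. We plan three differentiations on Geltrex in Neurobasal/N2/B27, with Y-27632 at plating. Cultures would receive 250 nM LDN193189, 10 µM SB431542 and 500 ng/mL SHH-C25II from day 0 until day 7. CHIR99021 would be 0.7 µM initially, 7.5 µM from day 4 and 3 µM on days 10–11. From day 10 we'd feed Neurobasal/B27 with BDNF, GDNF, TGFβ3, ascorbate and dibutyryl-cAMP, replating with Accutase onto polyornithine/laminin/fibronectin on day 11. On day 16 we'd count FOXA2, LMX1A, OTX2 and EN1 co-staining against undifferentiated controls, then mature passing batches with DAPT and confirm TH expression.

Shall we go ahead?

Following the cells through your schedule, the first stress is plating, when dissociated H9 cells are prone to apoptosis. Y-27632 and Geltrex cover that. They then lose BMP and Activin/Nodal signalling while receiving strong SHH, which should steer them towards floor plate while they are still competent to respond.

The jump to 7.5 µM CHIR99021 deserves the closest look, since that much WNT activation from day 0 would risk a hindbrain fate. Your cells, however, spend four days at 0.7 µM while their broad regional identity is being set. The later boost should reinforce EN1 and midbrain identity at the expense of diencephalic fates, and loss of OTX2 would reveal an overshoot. Is day 7 too soon to withdraw SHH? FOXA2 can be widespread before midbrain identity is complete, so its presence would not show that Hedgehog has finished its job. Early withdrawal is a concern when EN1 has little other support, as in schedules that keep WNT activation low until late in patterning. Yours raises CHIR99021 on day 4, while a high dose of SHH is still present. With that early boost driving EN1, about a week of Hedgehog stimulation should be enough, and extending it would probably add little.

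Replating on day 11 may cost some cells, but they have trophic support, an adhesive surface and five days to recover before counting. Could the wrong cells then pass? FOXA2, LMX1A and OTX2 alone could hide incomplete midbrain patterning, but you also count EN1 co-staining, so a shortfall would be visible in any of the three differentiations. DAPT comes only after that check, and TH then confirms maturation in batches of known regional identity.

Please go ahead as planned. The early WNT boost makes day 7 withdrawal appropriate, and your day 16 panel should catch a poor batch.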